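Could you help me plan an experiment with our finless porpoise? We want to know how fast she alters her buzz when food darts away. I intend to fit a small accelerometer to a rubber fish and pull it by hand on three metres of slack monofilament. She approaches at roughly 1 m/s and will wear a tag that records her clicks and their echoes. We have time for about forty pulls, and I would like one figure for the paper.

A quick figure counted from the accelerometer could include time during which she had nothing to react to. With spheres and harbour porpoises, sensor onset can precede echo range reversal by about 100 ms, which can double the latency. Support for that size is thin, and your animal and target differ, so check the gap yourself. It may reflect tightening and rotation that go unnoticed, or detectable early movement. A fish shape might also change its echo merely by turning.

Begin by synchronising the accelerometer and tag. Filter the audio to 100–250 kHz, take its Hilbert envelope, and line up successive segments on the outgoing clicks to make an echogram. Retain pulls in which the fish exceeds her approach speed, so that its trace forms a V.

On each, mark sensor onset, the first break from trend in echo range or level, and the apex. Compare these over your first 10–20 pulls, because the choice among them can matter as much as the reaction time itself. If onset leads by a lot, include a few trials where you only take up the slack, along with no-pull trials. If take-up draws more responses, eliminate that cue or accept a range in place of one figure.

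To locate the response, align trials on the apex and divide the 500 ms on either side into 50 ms bins. Score the fraction of inter-click interval changes that are positive in each. For chance levels, make 1,000 random pairings of trials, transferring one trial's delay between buzz start and apex onto its partner's buzz. The response is the earliest bin where observed fractions exceed randomised ones more than 95% of the time.

Report its delay from every landmark. Provided she ignores take-up, use the first echo change for your main figure if it comes well before the apex. Otherwise, use the apex and state the accelerometer's lead.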